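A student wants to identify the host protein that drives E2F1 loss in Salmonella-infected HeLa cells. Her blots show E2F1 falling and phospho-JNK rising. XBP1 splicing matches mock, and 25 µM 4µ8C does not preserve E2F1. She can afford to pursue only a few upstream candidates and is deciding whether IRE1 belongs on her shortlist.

**1. What would a quick decision get wrong?**

It would eliminate a possible driver. Splicing requires the ligase RTCB, which infection can reduce, and 4µ8C blocks only IRE1's RNase. Neither negative excludes kinase signalling through TRAF2 to JNK.

**2. Which measurement should guide her shortlist?**

She should blot phospho-IRE1 (Ser724) and total IRE1 at 1, 4, 8 and 22 hours, using phosphatase inhibitors and a knockdown control for band identity. She then calculates infected phospho/total ÷ time-matched mock phospho/total. A consistent increase beyond replicate variation keeps IRE1 in contention despite flat splicing. An RTCB blot may suggest why the readouts disagree, though proof requires rescue.

**3. How can she connect IRE1 to E2F1?**

She should compare independent IRE1 siRNAs, 0.5 µM KIRA6 and 25 µM 4µ8C, following E2F1 and phospho/total JNK. Protection of E2F1 by knockdown and KIRA6, without protection by 4µ8C, supports kinase signalling. KIRA6 alone cannot settle it, because it also suppresses the RNase and has other targets. Results across labs conflict, so she must establish this dependence in her own cultures.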